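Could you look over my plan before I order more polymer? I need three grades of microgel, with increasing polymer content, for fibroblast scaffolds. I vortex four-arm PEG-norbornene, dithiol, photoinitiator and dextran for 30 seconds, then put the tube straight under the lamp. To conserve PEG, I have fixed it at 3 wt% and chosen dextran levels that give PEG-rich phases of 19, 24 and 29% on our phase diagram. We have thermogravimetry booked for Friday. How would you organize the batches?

Vary overall PEG, because your present recipes will probably give similar pellets. Those phase compositions apply at equilibrium, whereas vortexing apparently blends the phases partway and immediate curing captures that state.

Prepare 2.2, 3.5 and 5.3% PEG, with enough dextran to stay well inside the two-phase region and keep the dextran-rich phase in excess. Cure each equally promptly, since long waits raise polymer content. On Friday, measure washed, swollen, identically packed pellets. Fit polymer fraction = a + b × overall PEG, then interpolate your grades. Supporting evidence is limited, so verify one interpolated recipe.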